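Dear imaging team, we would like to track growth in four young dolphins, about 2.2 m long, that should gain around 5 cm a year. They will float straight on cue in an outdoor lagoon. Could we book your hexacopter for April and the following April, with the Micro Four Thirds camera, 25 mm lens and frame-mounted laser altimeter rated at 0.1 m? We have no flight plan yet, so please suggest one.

Both bookings are fine. You are looking for a small change in a quantity that we calculate from camera distance. Whatever percentage that distance is wrong by, the answer is wrong by too, so working close up can cost more in scale than it gains in sharpness.

Your expected growth is a little over 2% of body length. From 16 m, single measurements scatter by about that much, and a year's gain could vanish or appear doubled. The altimeter's rating wouldn't lead you to expect this, but tilt and stray readings from the water probably make the effective height error 0.3–0.4 m. For straight animals, that would outweigh both marking and posture.

We suggest starting at 45 m. With this lens, lengths from 40–50 m are around two to three times more precise than from 16 m, and about as accurate on average. We will calibrate the lens, correct for tilt and smooth false readings from the log.

Because that gain is based on limited evidence, please allow a first session over a 2.2 m floating target at 16, 30, 45 and 50 m. We will compare bias and spread, settle the height, and confirm that rostrum and fluke notch are visible from it. Then plan on about six separate hovers per dolphin at that height each April.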